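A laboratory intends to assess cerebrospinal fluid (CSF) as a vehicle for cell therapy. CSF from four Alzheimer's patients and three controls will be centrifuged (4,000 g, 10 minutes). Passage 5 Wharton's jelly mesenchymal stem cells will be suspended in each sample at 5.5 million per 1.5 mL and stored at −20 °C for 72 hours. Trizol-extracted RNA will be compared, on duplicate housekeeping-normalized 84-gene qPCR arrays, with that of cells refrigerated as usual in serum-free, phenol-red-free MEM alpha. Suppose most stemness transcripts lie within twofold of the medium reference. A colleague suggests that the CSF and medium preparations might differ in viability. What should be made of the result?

The storage temperatures matter most in weighing your colleague's suggestion. CSF is essentially a dilute salt solution with very little protein, so it will freeze at −20 °C. Without cryoprotectant, ice and concentrated salts should kill most of the cells over freezing, three days of storage and thawing. The refrigerated reference will lose some viability too, but it escapes freezing injury. The difference is likely to be large, and vehicle is completely confounded with temperature.

Similar transcript levels offer little reassurance. Freezing halts transcription and slows RNA degradation, and Trizol extracts RNA from dead cells as well as live ones. Housekeeping normalization then cancels any broadly shared loss. A mostly dead preparation can therefore retain its original stemness profile to within twofold.

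Your colleague is very probably right, chiefly because the CSF samples were frozen. The result shows that the recovered RNA has a similar composition, but it does not show that CSF preserves living, potent stem cells, or that patient and control CSF are equally suitable. Repeat the comparison with both vehicles at 4 °C, measuring viable cell recovery, apoptosis, and attachment and growth after replating before you interpret the arrays.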